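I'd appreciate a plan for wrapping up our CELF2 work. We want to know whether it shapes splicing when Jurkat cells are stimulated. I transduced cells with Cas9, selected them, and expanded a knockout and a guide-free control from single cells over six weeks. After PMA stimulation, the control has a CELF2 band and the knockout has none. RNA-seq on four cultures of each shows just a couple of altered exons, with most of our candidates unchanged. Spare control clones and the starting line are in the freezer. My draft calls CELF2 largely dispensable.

Hold that conclusion until you know how much CELF2 your control makes compared with the starting line. Going through the same procedure makes it a matched control, but it may still express far less than normal.

Let f(x) be exon inclusion at protein level x. Your draft is about f(parental) − f(0), whereas your data give f(control) − f(0). A control at one tenth of the parental level would show one tenth of a linear response and could miss a threshold response altogether. Your two hits might just be the most sensitive exons. Four cultures of the same clone cannot reveal this.

1. Stimulate the starting line, the sequenced control, the spare controls and the knockout together. Run them on one blot with parental lysate at full, half, quarter, eighth and sixteenth strength. Include loading and activation markers, so that poor stimulation is not mistaken for a clonal difference. Do this before anything else.
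2. Choose controls close to the parental CELF2 level, and collect RNA from them, the knockout and the parental cells.
3. Compute included/(included + skipped) for each exon, because stimulation also changes transcript abundance and therefore raw junction counts.
4. Test several established CELF2 targets by RT-PCR. One success does not vouch for the unchanged exons.
5. Restore CELF2 in the knockout at several doses reaching the parental level. If parental splicing differs from both clones, this separates dosage from other clonal changes. Also deplete CELF2 acutely in parental cells, since six weeks allows time for compensation.
6. If the control matches the parent, known targets respond and depletion agrees, report little influence on those candidates under this stimulation. If its level is low or unknown, say that the candidates did not differ between these clones and that regulation at normal levels remains possible.

Evidence for reduced expression in selected controls is narrow, and its cause is unknown. Even a weak band would not prove that dosage explains your result, which is why the rescue matters.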